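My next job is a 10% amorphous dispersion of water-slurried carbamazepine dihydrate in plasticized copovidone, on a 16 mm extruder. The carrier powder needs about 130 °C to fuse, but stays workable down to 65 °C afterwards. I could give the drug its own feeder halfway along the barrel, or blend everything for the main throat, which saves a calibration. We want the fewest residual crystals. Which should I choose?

The two routes differ in what surrounds the drug at the moment it transforms. An unstable intermediate that forms with nowhere to go tends to relax into something stable, and the advantage of making it disappears.

Here the intermediate is probably a disordered solid, left as water escapes at 40–80 °C. It recrystallizes around 85–90 °C, some forty degrees before my carrier fuses. I suspect a common blend would deliver ordinary anhydrous crystals to the melt, and I might then blame copovidone for dissolving them poorly. The evidence comes from plasticized Soluplus only, so I need to test whether it carries over.

I will take the separate feeder, so that the hydrate loses its water within polymer that already flows. After checking my batch for the recrystallization exotherm by calorimetry, I will fuse the carrier upstream and cool it to about 65 °C, aiming for 1,000–10,000 Pa·s. I must measure the melt itself, since it can run 5–10 °C above the setting. The hydrate will enter directly before a 90° kneading block. Then I will repeat the run with anhydrous drug. If the benefit transfers, polarized light should show fewer crystals in the strand made from hydrate.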